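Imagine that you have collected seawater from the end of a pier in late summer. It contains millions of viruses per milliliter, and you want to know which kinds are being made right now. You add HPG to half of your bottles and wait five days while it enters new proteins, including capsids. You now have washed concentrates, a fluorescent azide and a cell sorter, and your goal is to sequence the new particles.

Give the click reaction about six hours. Virions barely register on a cytometer, and the customary half hour can leave them hidden. Bubble everything with argon to preserve Cu(I), and close the tube. Use just 0.1 µM AF647-picolyl-azide, with 0.5 mM copper sulfate, 2.5 mM THPTA, 25 mM ascorbate and 25 mM aminoguanidine. You can gain brightness, lose background and still sequence the DNA. The best duration is not established, so with unfamiliar water, try both times against matching no-HPG controls.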